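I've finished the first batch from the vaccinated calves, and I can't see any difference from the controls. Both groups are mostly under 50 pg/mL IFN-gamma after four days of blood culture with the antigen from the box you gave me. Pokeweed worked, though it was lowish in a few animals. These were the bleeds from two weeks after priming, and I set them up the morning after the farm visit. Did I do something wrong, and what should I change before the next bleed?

Probably nothing went wrong at the bench. My best bet is the overnight wait, which hurts antigen responses more than pokeweed responses. Two weeks after priming may also be too early.

For the next bleed:

1. Set up heparinised blood within eight hours, ideally four, keeping it at room temperature. Preparing plates beforehand helps.
2. Split blood from a few vaccinates and controls between same-day and next-morning setup. Recovery with fresh blood points to the delay.
3. Check the antigen's label, storage and dilution against the protocol, and try threefold higher and lower doses.
4. Include a known responder if available. If it responds and the calves don't, retest at four weeks or after boosting.

If fresh blood fails throughout, try new antigen. If yours is a peptide pool, it may degrade during long blood cultures. That isn't seen everywhere and may not apply to cattle, so check against overnight culture or whole protein. Keep this batch's supernatants, and record the delay.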